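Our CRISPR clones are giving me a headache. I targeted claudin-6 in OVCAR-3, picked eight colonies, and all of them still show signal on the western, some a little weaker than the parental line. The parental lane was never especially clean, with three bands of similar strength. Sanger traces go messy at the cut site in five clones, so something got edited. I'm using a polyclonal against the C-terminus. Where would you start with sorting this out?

I'd start with the antibody, because three similar bands in the parental lane mean you could have knockouts and not know it. Claudin C-termini are related, and OVCAR-3 expresses plenty of claudin-3 and claudin-4, which run near claudin-6 at about 20 to 23 kDa. Run the clones beside parental cells treated with two separate CLDN6 siRNAs or control siRNA for 72 hours, confirming knockdown by qPCR. Probe the uncut membrane, since some claudins run high as SDS-stable oligomers. A band that fades with both siRNAs is your target, whatever its size. If none does, replace the antibody. A 4 to 20% gel and 10 to 20 µg per lane will help resolve things, or use 15% if your bands all cluster near the monomer.

The next possibility is incomplete editing or mixed colonies. Messy traces show that editing happened, but not that every copy is disrupted, and OVCAR-3 is aneuploid. Put your existing traces and a parental trace through ICE or DECODR today. Keep clones with only frameshifts and no wild-type sequence, then confirm by amplicon sequencing. Reclone any with numerous alleles or odd proportions. Check the three clean traces too, since they could be wild type, carry identical edits, or hide a large deletion on another allele.

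Third, edited alleles may still make protein. In-frame indels preserve your epitope, whereas a frameshift upstream of it should normally remove it. Don't use qPCR to judge the knockout, because the coding sequence lies in one exon and mutant transcripts can escape nonsense-mediated decay.

The best independent check is live-cell flow cytometry with a monoclonal against extracellular claudin-6, validated against the very similar claudin-9. Detach with EDTA or Accutase. Two populations suggest a mixed colony, and you can sort the negative cells directly.

If every clone retains a functional allele, retarget the most edited one, or start again with Cas9 RNP and two guides that delete most of the coding region, then screen by PCR. Freeze early vials now, and aim for two or three independent knockouts.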